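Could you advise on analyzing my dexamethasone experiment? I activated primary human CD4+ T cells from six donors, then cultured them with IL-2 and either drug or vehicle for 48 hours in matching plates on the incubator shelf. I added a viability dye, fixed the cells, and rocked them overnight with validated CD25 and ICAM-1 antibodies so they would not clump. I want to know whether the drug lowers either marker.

Most people would start by comparing drug with vehicle within each donor, and that is right here. Extra controls matter when living, activated CD4+ cells are agitated for days, which can lower CD25 and ICAM-1 despite added IL-2. Reports on that differ, so check it if you ever culture cells that way. Yours were already fixed when they reached the rocker, so their activation state could not change. Gate live singlets, calculate log2(drug / vehicle) from each marker's median intensity, and report the mean across donors with its confidence interval.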